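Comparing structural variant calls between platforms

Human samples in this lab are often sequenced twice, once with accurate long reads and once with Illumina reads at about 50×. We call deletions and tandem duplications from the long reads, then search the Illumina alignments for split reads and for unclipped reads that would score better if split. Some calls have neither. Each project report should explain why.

1. Assemble each alternative allele with 2 kb flanks from allele-sorted long reads, using variants at least 4 kb apart. Require one correctly sized event, three or more closely matching spanning reads and no residual variants, because consensus errors distort both measurements below.
2. Calculate expected support (ES), the fraction of read-length, breakpoint-crossing windows that score better against the reference edited with only the variant than against the original. This measures junction distinctiveness.
3. Map the Illumina reads to the allele and count error-free breakpoint crossings, using supported variants as the baseline. Never skip this: roughly three quarters of unsupported duplications have distinctive junctions, typically poorly sequenced, so blaming identical repeats usually misleads. Ordinary depth includes noisy reads and other copies.
4. Report class fractions separately for deletions, where repeat identity matters more. ES below 0.3 means an uninformative junction. ES of at least 0.5 with under five clean reads suggests poor sequencing. Both faults can coexist. If both measures are high, inspect alignment and caller thresholds.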